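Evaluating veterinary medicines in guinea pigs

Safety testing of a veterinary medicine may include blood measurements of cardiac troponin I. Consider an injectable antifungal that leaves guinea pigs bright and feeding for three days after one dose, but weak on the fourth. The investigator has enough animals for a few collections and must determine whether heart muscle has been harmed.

Investigators commonly bleed animals once they sicken, yet troponin can rise during apparent health and normalize before illness while damage persists. Sample instead at about 24 and 48 hours, adding 6–8 hours where feasible, alongside identically bled vehicle controls. Both main times matter because laboratories disagree over whether the rise ends after 36 hours or continues through 48. Routine histology can miss the injury and is no safeguard against mistiming. These hours come from sparse evidence in other species, so verify them with a time course in guinea pigs.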